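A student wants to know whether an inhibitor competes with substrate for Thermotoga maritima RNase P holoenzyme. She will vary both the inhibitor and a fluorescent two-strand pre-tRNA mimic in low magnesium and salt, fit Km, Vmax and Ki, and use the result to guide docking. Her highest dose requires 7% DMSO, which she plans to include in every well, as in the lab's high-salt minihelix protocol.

**Question 1. Why might her fitted constants mislead the docking work?**

Her zero-inhibitor baseline may itself be inhibited. The enzyme keeps full activity in 30% DMSO under minihelix conditions, but hands-on experience with the low-salt mimic assay gives a limit of approximately 2%. Her constants could describe a solvent-impaired enzyme, and equal DMSO in all wells gives her no way to notice.

**Question 2. What should she measure before the kinetic series?**

She needs triplicate inhibitor-free initial rates with no solvent, 7% DMSO and 10% PEG 200. Each condition needs its own uncleaved and fully cleaved fluorescence standards, and cleavage without solvent must be obvious. Consistently slower cleavage in DMSO reveals solvent inhibition while leaving its cause open.

**Question 3. Which vehicle should she then use?**

She should stay with DMSO if the rate is unchanged. Otherwise, she should move to 10% PEG 200, an option backed by practical dose-response use rather than comparative rate measurements. It must maintain her rate and dissolve her inhibitor, or she should use stronger stocks with less DMSO. She should then collect the series in the vehicle that passes, with a solvent-free reference beside it.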